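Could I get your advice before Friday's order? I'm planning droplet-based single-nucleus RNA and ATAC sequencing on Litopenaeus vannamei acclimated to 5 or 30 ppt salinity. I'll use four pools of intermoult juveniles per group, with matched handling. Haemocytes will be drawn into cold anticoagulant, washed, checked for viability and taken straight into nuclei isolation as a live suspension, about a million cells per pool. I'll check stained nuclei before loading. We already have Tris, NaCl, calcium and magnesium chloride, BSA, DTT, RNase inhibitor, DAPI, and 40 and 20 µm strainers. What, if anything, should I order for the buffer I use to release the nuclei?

Your shelf covers the salts and protective additives, so the question is what will open the cells. Haemocytes in suspension get no mechanical disruption from chopping or grinding, and although a dilute buffer will swell and burst many, osmotic shock alone tends to leave cytoplasm attached. Cells from 5 and 30 ppt might also respond somewhat differently. A mild non-ionic detergent makes release more uniform and helps the transposase reach chromatin, and you have none listed.

Calcium chloride deserves a closer look. It appears in some nuclei buffers as a stabiliser, but in shrimp it also promotes haemocyte degranulation and activates the transglutaminase that drives clotting. Lysis releases that enzyme just after you have washed away the anticoagulant. Washing removes most of the clottable plasma protein, so clumping is only a risk, but calcium also supports nucleases and offers you little that magnesium does not.

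The anticoagulant itself probably contains citrate or EDTA, which could bind the magnesium needed for transposition. Your cell wash and the subsequent nuclei washes should dilute that to insignificance. Released phenoloxidase could generate quinones that damage nucleic acids, but cold, brief handling and the DTT you already have should contain it, so I would buy no special inhibitor. DAPI can disturb chromatin, though that is irrelevant when you stain only the aliquot you inspect.

I would order IGEPAL CA-630, Tween-20 and digitonin. Start with 0.1%, 0.1% and 0.01%, respectively, in 10 mM Tris at pH 7.4, 10 mM NaCl, 3 mM magnesium chloride, 1% BSA, 1 mM DTT and RNase inhibitor at 1 unit per microlitre. Wash in the same buffer without IGEPAL or digitonin. Leave the calcium out, and run a short lysis time course on ice, about one to five minutes, with spare haemocytes from both salinities, choosing the shortest shared time that gives clean, intact nuclei. I am confident about the purchase, and less sure of the timing, since these cells are fragile.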